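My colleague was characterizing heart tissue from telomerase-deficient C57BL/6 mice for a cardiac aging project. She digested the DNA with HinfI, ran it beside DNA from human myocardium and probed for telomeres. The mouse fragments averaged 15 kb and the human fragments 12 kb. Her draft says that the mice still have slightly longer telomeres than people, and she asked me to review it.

The order may well be reversed. About 10 kb of a mouse HinfI fragment is subtelomere, compared with a few kilobases in humans, so a caveat cannot rescue that sentence. She should run equally loaded digests from C57BL/6 hearts spanning long to short telomeres on one gel and fit M = S + kI, where M is mean fragment length and I is total telomeric signal. Zero signal means no repeats, so M − S estimates repeat length. Meanwhile, she should write "approximately 5 kb" and correct the human value separately.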